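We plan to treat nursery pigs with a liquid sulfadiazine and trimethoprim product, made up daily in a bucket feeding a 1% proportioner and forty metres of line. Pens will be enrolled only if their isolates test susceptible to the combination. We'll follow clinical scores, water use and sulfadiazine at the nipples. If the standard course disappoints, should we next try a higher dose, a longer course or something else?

Resistance is the obvious suspect, but your enrolment rule makes it unlikely.

What catches my eye is that two compounds must stay dissolved at a hundred times their final strength, and you follow only one. Mixtures handled like this can shed their less soluble member while the other arrives intact.

In lamb drinking systems, trimethoprim can fall to about 5% of target with its sulfonamide partner near target, probably through precipitation, even when the stock looks uniform. For your product this is only a suspicion, but you could end up rejecting a combination that the pigs never received. Adding more to the bucket might just add sediment.

So first find out whether the labelled ratio reaches the pigs. Assay both drugs in the bucket and at several nipples, before renewal and about 1, 4, 8 and 12 hours after, and divide by their targets. Both low early suggests that the lines are filling, whereas one staying low means selective loss. In that case, try a weaker stock at a higher pump fraction, or another formulation, and measure both at the nipples again.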